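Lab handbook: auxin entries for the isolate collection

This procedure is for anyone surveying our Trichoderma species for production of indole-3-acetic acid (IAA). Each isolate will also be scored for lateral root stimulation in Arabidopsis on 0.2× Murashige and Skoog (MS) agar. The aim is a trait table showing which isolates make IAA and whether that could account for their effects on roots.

1. Test every isolate in both potato dextrose broth (PDB) and liquid 0.2× MS (0.6% sucrose, pH 7.0). This matters most. One or more strains each of T. virens and T. atroviride yield IAA in PDB with tryptophan but none detectable in MS with tryptophan, while still branching roots on MS agar. PDB alone invites a false explanation, and MS alone misses producers.

2. Shake 10⁶ spores/mL in each medium for 48 h at 25°C. Split the mycelium into fresh medium with or without 10 mM L-tryptophan for 48 h more, since some isolates give an IAA-position spot in MS only when fed.

3. Spike uninoculated MS with IAA and process it alongside. Negatives count only if you recover it.

4. Bring 30 mL of filtrate to pH 3 and extract with 15 mL of ethyl acetate in darkness, because IAA is light-sensitive. Dry the organic phase and redissolve in 50 µL of ethyl acetate.

5. Run 5 µL beside standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3), then heat for 7 min at 90°C.

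6. Record position, colour and tryptophan dependence. In MS, a T. virens strain gives an off-colour spot at the IAA position even unfed, which is probably a different compound.

7. Give DR5::GUS auxin reporter seedlings 10 µL of extract in 100 µL of MS broth for 24 h, with solvent and IAA controls, because a spot need not be active. Neither test establishes chemical identity.

8. Tabulate the media and root scores separately, as an active MS extract can come from a strain that leaves root architecture unchanged. Enter tryptophan-fed positives as capacity only.

9. Mark IAA as a candidate where MS gives a convincing spot and activity. Elsewhere, do not offer the PDB result as the explanation. Send actual co-cultures for mass spectrometry before entering a final yes or no for any isolate.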